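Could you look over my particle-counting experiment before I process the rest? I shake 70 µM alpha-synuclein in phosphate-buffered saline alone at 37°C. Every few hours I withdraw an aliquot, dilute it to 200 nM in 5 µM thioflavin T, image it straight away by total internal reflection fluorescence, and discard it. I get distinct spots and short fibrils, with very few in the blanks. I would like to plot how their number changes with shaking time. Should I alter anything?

You can keep your protocol. Thioflavin T becomes a concern when it accompanies dilute protein during assembly, where 10 µM can inhibit p53, for example. Your protein assembles in saline alone, and only discarded aliquots ever encounter dye, so it cannot slow the reaction in your tube.

Continue staining at 5 µM. Hold the dilution, the delay before imaging, the illumination and the detection threshold constant. Subtract blank counts, then plot particles per unit area against shaking time, using independent tubes to estimate variation.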